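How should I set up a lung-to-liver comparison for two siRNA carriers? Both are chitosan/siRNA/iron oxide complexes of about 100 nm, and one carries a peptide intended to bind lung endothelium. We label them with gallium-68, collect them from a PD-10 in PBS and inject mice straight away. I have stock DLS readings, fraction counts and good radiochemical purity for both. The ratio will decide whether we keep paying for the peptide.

First make sure the ratio reflects targeting. Desalting charge-assembled complexes into PBS can create micron-scale aggregates, which may be trapped in lung capillaries. Whichever carrier clumps more could win, and neither stock DLS nor radiochemical purity would reveal why.

For each carrier, pool about 1 mL of the fractions where activity and particle signal coincide, then pass it through a sterile 0.22 µm PVDF filter. Expect to keep roughly four fifths. Measure the filtrate's activity and its concentration against standards of that carrier. Inject a volume equal to dose per kilogram × body mass ÷ filtrate concentration, within your permitted limit. Then divide lung activity per gram by liver activity per gram, correcting both for decay.

Rehearse with nonradioactive gallium, sizing after each stage. Both filtrates should show one population, a polydispersity index under about 0.3, and free siRNA on a gel only with heparin. If the peptide pushes the main population toward 200 nm, this filter is unsuitable.

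Support comes from one platform, and reduced lung trapping is inferred from size, so verify size and recovery for both carriers.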